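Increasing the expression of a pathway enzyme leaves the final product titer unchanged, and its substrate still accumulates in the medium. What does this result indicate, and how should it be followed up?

The result suggests that a shortage of this enzyme is not what limits flux. The step may still be slow because the extra protein is inactive, lacks a cofactor, cannot reach its substrate or is inhibited. I would check in this order:

1. Confirm that activity rose. Compare soluble protein and lysate activity in both strains. If activity is unchanged, try expression at 20 to 25 °C, supply any required activating partner, or use a homologue.
2. Test cofactor supply. Higher lysate activity without higher flux often means that NAD(P)H, ATP or another cosubstrate is limiting. Compare whole-cell conversion with and without glucose, and try improving regeneration if it responds.
3. Test substrate access. Substrate may leave the cell and re-enter poorly. If permeabilised cells outperform intact ones, and cofactor supply is adequate, add an importer, reduce efflux or slow the upstream step.
4. Look downstream. Feed the enzyme's immediate product. Poor conversion, provided it enters the cell, points to a later bottleneck that could stall this step through inhibition or equilibrium. In that case, strengthen the later step. If the immediate product is reactive, such as an aldehyde, the enzyme may even be too active, since the excess can damage cells or be converted back to substrate. Check by trying lower expression or a slower variant, ideally in a fermenter, as flasks can hide the benefit.

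Take a time course alongside these tests, because identical final titers can hide a faster initial rate. If both strains stop at the same concentration, add that much final product to a fresh culture to test for toxicity or feedback inhibition.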